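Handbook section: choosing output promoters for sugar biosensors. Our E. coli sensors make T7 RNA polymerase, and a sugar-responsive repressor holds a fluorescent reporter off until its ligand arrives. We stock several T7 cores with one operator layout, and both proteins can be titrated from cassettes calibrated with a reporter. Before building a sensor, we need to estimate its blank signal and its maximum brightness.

Brighter designs have higher blanks, because repression leaves a leak proportional to drive x = T/K_A (polymerase level over the core's activation constant). A fixed blank therefore exaggerates their range. For repressor level R, use

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

1. Read each promoter without polymerase, because operator junctions can create host promoters. Add any such activity to background β.
2. Titrate polymerase on one unrepressed core for α, β, K_A and m. Leave m free, since it may exceed 1.
3. Without sugar, titrate repressor at strong drive to a plateau, checking that repressor is still rising. The transition gives K_R and n, and δ = (floor − β)/x. These transfer between cores but need refitting for another operator layout.
4. Find the other cores' K_A values unrepressed at subsaturating polymerase, where cores are distinguishable.
5. Check a very different core and another polymerase level, since transfer across levels is less well tested. Floor minus β against x should form one line through the origin.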